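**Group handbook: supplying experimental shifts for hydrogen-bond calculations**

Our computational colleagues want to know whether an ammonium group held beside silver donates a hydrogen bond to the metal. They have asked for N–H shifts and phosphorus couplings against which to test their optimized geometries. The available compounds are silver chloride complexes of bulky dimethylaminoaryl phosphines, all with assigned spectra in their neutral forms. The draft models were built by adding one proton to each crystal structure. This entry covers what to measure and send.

Prepare the samples with cold HCl, and ask for the ammonium dichloroargentate zwitterion to be modeled. Chloride apparently keeps silver on phosphorus by binding to it, so the draft cations are one chloride short of the likely product.

1. **Run about 10 mg of neutral complex in CD₂Cl₂ at −70 °C.** Shifts depend on temperature, so comparisons need a cold reference.

2. **Cool in dry ice and deliver 0.25 µL of 4 M HCl in dioxane per µmol.** This supplies one equivalent. A little concentrated aqueous acid also serves, so strict drying is needless. Do not substitute triflic acid, which can shed AgCl even cold and leave you measuring a phosphonium salt. HBF₄ is suspect for the same reason, though untried.

3. **Load the tube cold and measure at −70 °C.** Identify leftover starting complex, since conversion can be partial.

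4. **Raise the temperature to −60 °C, then −50 °C, if phosphorus shows no splitting.** The doublet may resolve only just below the onset of decomposition, so stop there. These temperatures derive from a single ligand. Recheck each compound over time for decay.

5. **Locate the proton by ¹H–¹⁵N HSQC.** This verifies the site being modeled. Expect N–H at roughly 10 ppm and N-methyl protons about 1 ppm further downfield than before.

6. **Check phosphorus with proton decoupling.** Ag–P and P–H splittings can both lie near 500 Hz, but only the former persists. Reject samples that have become a singlet with a matching P–H proton doublet.

7. **Sweep ¹⁰⁹Ag decoupling in steps while watching ³¹P, if the probe allows.** The dichloride assignment depends on calculation, and the silver shift provides another test.

8. **Send the values with their temperatures, and request both N–H···Ag and N–H···Cl conformers.** These can be close in energy and spectroscopically indistinguishable. If both fit, report the hydrogen-bond acceptor as unresolved, because a downfield N–H alone cannot identify it.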